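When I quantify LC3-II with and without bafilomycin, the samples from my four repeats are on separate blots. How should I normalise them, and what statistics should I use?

Normalise within each blot, then analyse the four repeats as matched sets. This works provided each blot carries every condition from one repeat, with and without bafilomycin. If conditions you want to compare were split across blots, rerun them together.

Using unsaturated exposures, subtract background and divide LC3-II by total protein stain or a stable loading control such as actin. Avoid dividing by LC3-I, which is detected differently and changes with treatment. For plotting, divide each value by the mean of all conditions on its blot. Setting the untreated control to 1 hides its variability, and that faint band makes a noisy denominator.

For statistics, log-transform the loading-corrected values and run a two-way repeated-measures ANOVA, with bafilomycin and your treatment or genotype as factors, both matched by experiment. On the log scale, exposure differences become offsets that the matching removes. Follow with a few planned comparisons using Holm-Sidak correction. If you only have one condition with and without bafilomycin, a paired t-test on the logs is enough. Use a mixed-effects model if a lane is missing, and avoid the Wilcoxon test, which cannot reach a two-sided p below 0.125 with four pairs.

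To claim that flux differs between groups, compare their bafilomycin responses directly, since significance in one group but not the other doesn't establish a difference. The ANOVA interaction tests whether the fold increase differs. I would also calculate net flux, meaning LC3-II with bafilomycin minus LC3-II without, from the unlogged, blot-normalised values. Compare that by paired t-test, or repeated-measures ANOVA for more groups. The two measures can disagree when basal levels differ, so choose your primary one before testing. Net flux better reflects the amount degraded.

Show all four points, coloured by experiment, with effect sizes and 95% confidence intervals. Before finalising, run a twofold dilution series of a bafilomycin sample, because those strong bands easily exceed the linear range and make you underestimate flux.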